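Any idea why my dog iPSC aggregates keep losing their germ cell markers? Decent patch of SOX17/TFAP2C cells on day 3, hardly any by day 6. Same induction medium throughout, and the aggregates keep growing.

My best bet is that the germ cells are specified but not maintained, while their somatic neighbours outgrow them. Induction medium often supports PGCLCs for only a few days, and aggregate growth can hide their loss.

To tell dilution from true loss, sample daily from days 3 to 6 and estimate double-positive cells per aggregate, rather than percentages. Co-stain sections for cleaved caspase-3, and for OCT4 or NANOG alongside FOXA2.

Steady numbers mean overgrowth, so seed smaller aggregates, around 2,000 to 3,000 cells, or harvest earlier. Falling numbers with caspase in the patch suggest poor survival. Change half the medium daily and include fresh SCF (100 ng/mL), EGF (50 ng/mL) and LIF, ideally trying canine SCF. If SOX17 cells lack OCT4 and gain FOXA2, they probably never fully committed and are becoming endoderm, so try shorter preinduction or less activin. If you've been staining whole mounts, check sections first, because antibodies penetrate larger aggregates poorly.

Next run, I'd split the aggregates on day 3 between your current routine, daily feeding, and daily feeding with BMP4 reduced to a quarter. These conditions are borrowed from human work, so expect some tuning for dog. If none helps, collect on day 3 or 4 and try enriching the cells for culture on feeders with SCF and forskolin.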